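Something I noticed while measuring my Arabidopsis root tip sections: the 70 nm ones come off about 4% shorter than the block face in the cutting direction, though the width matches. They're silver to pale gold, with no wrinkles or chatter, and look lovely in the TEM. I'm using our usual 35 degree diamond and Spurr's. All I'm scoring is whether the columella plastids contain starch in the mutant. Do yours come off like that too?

That's entirely normal, and 4% is on the low side. The knife compresses resin sections along the cutting direction while leaving their width unchanged, and losses of 10 to 20% are common at this thickness. Your 35 degree diamond is helping to keep it small.

Compression won't change whether a plastid contains starch, so carry on as you are. You would only need to correct for it if you started measuring dimensions or shapes.

For the scoring, remember that one thin section can miss a grain. Look at several plastids in near-median sections from several roots, with wild type fixed alongside, before calling the mutant starchless.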